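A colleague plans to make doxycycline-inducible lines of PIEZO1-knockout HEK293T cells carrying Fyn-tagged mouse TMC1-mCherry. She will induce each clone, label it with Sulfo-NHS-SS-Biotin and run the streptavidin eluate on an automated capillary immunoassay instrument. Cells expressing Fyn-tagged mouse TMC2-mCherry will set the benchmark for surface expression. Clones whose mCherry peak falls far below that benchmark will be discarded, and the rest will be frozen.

The discard rule needs changing, because it could eliminate good clones. Tagged TMC2 reacts well with this reagent, whereas tagged mouse TMC1 labels weakly in these cells even when delivered. Poor access to its lysines is one possibility raised by structure prediction. Whatever the reason, capillary detection cannot recover protein that the beads never captured.

The proper comparator is mouse TMC1 without Fyn, which remains intracellular. She should label it alongside the clones, then image both with the membrane marker EGFP-CAAX on a confocal microscope. The Manders fraction of marker signal overlapping mCherry averages roughly 50% with Fyn and 1% or below without it. That gap makes a useful test, although it doesn't measure what share of TMC1 is at the surface or show that it is inserted.

For promising clones, she should blot isolated plasma membranes and require more TMC1 than in the control, which gives a signal of its own. She should set aside clones that match the control in both labeling and imaging, and freeze those supported by imaging and fractionation, even if their peaks are small.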